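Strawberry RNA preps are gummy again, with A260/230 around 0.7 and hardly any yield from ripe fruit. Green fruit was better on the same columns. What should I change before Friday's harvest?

I'd switch to CTAB extraction with lithium chloride precipitation. The gum is almost certainly pectin, which becomes more soluble as the fruit ripens, clogs columns and takes the RNA with it. Polyphenols probably add to the losses. Guanidine carryover also lowers A260/230, but extra washes won't cure a gummy prep.

Make a buffer of 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, adding 2% β-mercaptoethanol in the hood just before use. Grind the fruit under liquid nitrogen and add about 1 g of still-frozen powder to 10 ml of buffer at 65 °C. Incubate for 10 minutes with mixing, then extract twice with an equal volume of 24:1 chloroform:isoamyl alcohol, staying well clear of the interface.

Add a quarter volume of 10 M LiCl and leave overnight at 4 °C, which precipitates RNA while leaving most polysaccharide dissolved. Spin cold at 12,000 g or more for 30 minutes, wash with 70% ethanol, dissolve in 50 µl of water and treat with DNase. Your existing columns will do for the final cleanup.

If the pellet is still gelatinous, halve the tissue input or repeat the LiCl step. If it is brown, phenolics have oxidised, so use fresh reducing agent and avoid any thawing before lysis. If it dissolves easily but A260/230 stays low, suspect salt and add another ethanol wash. Should you need same-day results or have to avoid chloroform, try a kit made for difficult plants, such as Sigma's Spectrum, with about 50 mg of tissue.

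Before Friday, run ripe supermarket strawberries through the method, looking for A260/230 near 2 and two sharp rRNA bands. At harvest, dice and snap-freeze the fruit immediately, and be consistent about including or removing achenes, since their expression differs from the flesh. It will keep for months at −80 °C, so the harvest can go ahead even if the extraction still needs work.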